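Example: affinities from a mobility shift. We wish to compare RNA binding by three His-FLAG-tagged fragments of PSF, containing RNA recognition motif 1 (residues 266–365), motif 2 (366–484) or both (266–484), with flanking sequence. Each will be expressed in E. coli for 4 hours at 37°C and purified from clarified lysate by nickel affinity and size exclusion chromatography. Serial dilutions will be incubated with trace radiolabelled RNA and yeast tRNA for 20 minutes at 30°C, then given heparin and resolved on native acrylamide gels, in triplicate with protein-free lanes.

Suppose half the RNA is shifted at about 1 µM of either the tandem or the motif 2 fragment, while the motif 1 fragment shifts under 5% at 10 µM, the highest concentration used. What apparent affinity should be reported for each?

Let's start with what the midpoint means. With trace RNA, free protein is approximately the protein we added, so the concentration that shifts half the RNA estimates the apparent dissociation constant, provided the curve approaches full binding. Two fragments give us that midpoint, while motif 1 gives us only a limit.

Could motif 1 be unfolded after removal from its parent? To explain the result, most of the preparation would need to be inactive. Even if only a tenth were functional, with the same affinity as motif 2, we would see about half the RNA shifted at 10 µM. We would need roughly 99.5% to be inactive to get below 5%. These motifs usually fold independently, we have kept flanking sequence, and we are purifying soluble protein by size exclusion, which would expose gross aggregation. That does not prove folding, but near-total failure is unlikely. The tandem also binds no better than motif 2 alone, which fits with motif 1 contributing little even beside its natural neighbour.

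We should also consider that tRNA competes for protein, and that heparin and electrophoresis can strip short-lived complexes. A weak motif 1 interaction could disappear this way. This is why we call the values apparent and state the conditions, but it does not undermine the comparison within this assay. It also argues against extrapolating a precise constant from an almost empty shifted band.

We would report an apparent Kd of about 1 µM for both the tandem and motif 2 fragments, with uncertainties from the triplicate fits. For motif 1, we would write “apparent Kd > 10 µM, not determined; under 5% bound at 10 µM”, without fitting a value. Under these conditions, the motif 2 fragment, including its flanking sequence, is sufficient to account for the tandem's binding to this RNA.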